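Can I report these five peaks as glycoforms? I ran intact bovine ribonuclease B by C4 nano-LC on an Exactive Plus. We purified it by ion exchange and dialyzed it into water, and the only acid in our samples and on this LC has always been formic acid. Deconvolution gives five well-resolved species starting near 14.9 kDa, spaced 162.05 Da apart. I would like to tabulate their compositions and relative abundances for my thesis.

**Best answer:** Dismissing this ladder as a solvent artifact would throw away real glycoforms. You can assign it in the normal way.

False glycoforms are a concern when trifluoroacetic acid (TFA) is in the mobile phase. It clings to the protein and creates extra peaks in steps of 113.993 Da. On an Exactive, these can survive maximum in-source collision-induced dissociation, and the remedy is All Ion Fragmentation at its lowest energy. Your sample and LC have seen only formic acid, so there is no TFA to remove and no reason to add that activation. Your spacing also matches one hexose, as expected for the high-mannose glycans of ribonuclease B.

Subtract the polypeptide mass, allowing for disulfide bonds, and match each remainder to a glycan composition. Integrate all five species across their full elution, divide each intensity by the total, and average over replicate injections. In the thesis, describe the percentages as relative signal and the compositions as proposed, because an intact mass does not establish a glycan's structure.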